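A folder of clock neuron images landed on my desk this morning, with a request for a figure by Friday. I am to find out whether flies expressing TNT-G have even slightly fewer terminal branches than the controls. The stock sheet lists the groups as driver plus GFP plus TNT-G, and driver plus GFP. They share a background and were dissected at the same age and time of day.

Could my baseline be hiding a small difference? That would be a worry if the controls expressed IMPTNT-V, which can alter branching a little and may retain some activity. But the sheet says they carry only driver and GFP, so there is no inactivated toxin to pull them toward the experimental group.

I will go ahead with the two groups I have. I will count terminal branch points blind, subtract the control mean from the TNT-G mean, and plot that difference with its confidence interval as the total effect of expressing TNT-G.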